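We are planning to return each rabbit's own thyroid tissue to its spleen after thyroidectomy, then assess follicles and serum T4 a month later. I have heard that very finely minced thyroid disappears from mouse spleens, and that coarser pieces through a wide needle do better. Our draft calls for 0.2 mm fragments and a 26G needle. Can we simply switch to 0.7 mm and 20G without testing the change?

Make that your starting choice, but do test it. The pattern you describe is known for genetically matched mouse thyroid in spleens moved under the skin, and even there labs disagree. You are changing the species and using autologous tissue. Also, the small pieces that vanish go through a narrower needle than the survivors, so the cause could be size or delivery.

Give two groups equal tissue masses, one cut to 0.2 mm and the other to 0.7 mm, using 20G for both. Confirm delivery in some rabbits the next day, since missing fragments then suggest trouble with injection or retention. Section the remaining spleens at four weeks and count intact follicles. Loss of just the fine mince by then suggests that size matters, whereas equally good counts mean you can use it with that needle.

Inspect the larger grafts for necrotic centers too. Blood reaches them in about two days in mice, and a slower return could favor smaller pieces.

Write in 0.7 mm and 20G provisionally, and run the pilot first.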